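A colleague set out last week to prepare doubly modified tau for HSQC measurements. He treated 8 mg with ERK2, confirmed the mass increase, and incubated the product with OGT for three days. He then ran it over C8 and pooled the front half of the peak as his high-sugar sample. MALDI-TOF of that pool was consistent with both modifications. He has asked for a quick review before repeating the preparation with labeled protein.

The tau was already phosphorylated when it reached the column. In that state C8 does not detectably enrich O-GlcNAc, so the half he rejected was probably just as glycosylated. Next time he should run OGT on unmodified tau, collect narrow C8 fractions and rank them by mass gain divided by 203 Da. Low-ranking fractions should be desalted, glycosylated again and rerun. Only the combined, desalted, sugar-rich pool should meet ERK2. He gives up phosphate's small stimulation of OGT, but regains a working separation with nearly the same final phosphate count.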